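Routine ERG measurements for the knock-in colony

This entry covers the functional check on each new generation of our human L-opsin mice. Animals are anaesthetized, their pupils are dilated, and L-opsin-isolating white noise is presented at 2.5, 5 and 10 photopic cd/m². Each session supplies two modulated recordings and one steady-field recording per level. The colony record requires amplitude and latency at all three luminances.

Use standard trough-then-peak measurement for this check. At these luminances, a rhodopsin-isolating stimulus can yield a nearly full-sized, inverted cone-like response, which must be classified and kept off rod curves. This protocol modulates L-opsin and holds rhodopsin excitation constant. It drives the cones directly, so that problem does not arise.

1. Cross-correlate each recording with the L-opsin excitation waveform. This gives the impulse response with the correct sign, whereas a single LED channel may move opposite to the excitation.

2. Run the steady-field recording through the same calculation. The result shows the deflections produced without modulation, which a measurable response must exceed.

3. Correlate the paired recordings point by point, and average them when they agree. Poor agreement calls for a look at electrode contact and the animal's condition, because an average can disguise one bad run.

4. Set the baseline to the mean of the first 6 ms. This interval precedes the main deflections and gives every operator the same reference.

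5. Locate the initial trough, N1, near 15 ms, and the following peak, P1, near 40 ms. Cone responses are faster than dim-light rod responses, so search windows saved for rods would be too late.

6. Measure N1 from baseline and P1 from N1, and read both latencies from zero lag. Fixed conventions keep successive generations comparable.

7. Enter the values for all three luminances as cone measurements, and plot them together. They describe the same components, so no level needs separate treatment.

8. Log the contrast, noise bandwidth and adaptation time. Each can alter the size or timing of the waveform, and a changed setting could otherwise look like a change in the colony.

The waveform descriptions here rest on one laboratory's work, and outside results are mixed. Confirm the suggested timings on a few of your own traces before saving the search windows.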